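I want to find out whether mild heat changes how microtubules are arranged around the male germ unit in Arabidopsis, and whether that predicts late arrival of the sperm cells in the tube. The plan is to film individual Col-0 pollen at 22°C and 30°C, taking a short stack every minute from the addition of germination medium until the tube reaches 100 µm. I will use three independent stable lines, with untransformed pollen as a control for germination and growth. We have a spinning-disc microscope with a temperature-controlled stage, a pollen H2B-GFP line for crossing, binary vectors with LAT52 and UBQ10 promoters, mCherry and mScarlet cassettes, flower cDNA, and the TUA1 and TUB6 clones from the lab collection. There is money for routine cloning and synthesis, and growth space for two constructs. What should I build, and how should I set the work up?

My main risk is a bright grain with no readable microtubules. A diffraction-limited length of microtubule holds about 500 tubulin dimers, and if free tubulin is near 10 µM, the same focal volume holds several hundred unpolymerised ones. Haze from a 20 µm grain could erase that slim contrast, and stronger expression would raise both signals together. Bundles may still show, so tagged TUA1, a native pollen isotype, is worth building. TUB6 would share its weakness, whereas a microtubule-binding domain could give better contrast, at some risk of artificial bundling.

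LAT52 suits the question because the array surrounding the male germ unit lies in the vegetative cytoplasm. It should leave the sperm cells' own microtubules dark, and UBQ10 offers no clear advantage. H2B-GFP will supply nuclear positions, provided our line marks the sperm.

Allowing an hour or two for germination and growth at 1–2 µm per minute, I expect 100–200 stacks per grain. That seems tolerable at low power, and untransformed pollen filmed alongside should expose gross light damage. One-minute sampling will miss individual microtubule dynamics but resolve delays of several minutes. Temperature has less margin, since an unheated immersion objective could plausibly remove three degrees of my eight-degree difference.

I will build LAT52::mScarlet-TUA1 and, in place of a second tubulin, LAT52::mScarlet fused to a synthesised MAP4 microtubule-binding domain. I will cross three independent lines to H2B-GFP, using TUA1 if its T1 pollen shows clear filaments around the unit, and otherwise the dimmest readable MAP4 lines that grow like untransformed pollen. For the warm runs, I will heat the objective until a probe in the medium reads 30°C. Then I will film as planned, relating the arrangement before germination to sperm entry, scored by both time since emergence and tube length.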